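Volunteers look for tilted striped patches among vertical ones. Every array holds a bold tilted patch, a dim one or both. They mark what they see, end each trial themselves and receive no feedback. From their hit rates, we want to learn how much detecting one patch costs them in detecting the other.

Most people would announce "one or two targets" and calculate ab − d, where a and b are the bold and dim hit rates alone and d is the rate of finding both. But that announcement prolongs only searches that have yielded nothing. Lone dim patches gain some amount g. In pairs, the bold patch soon fulfils the promise, so d barely moves. With a already high, the result becomes roughly a(b + g) − d, which is larger by ag. Therefore announce "zero, one or two," and accept trials ended without a mark.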